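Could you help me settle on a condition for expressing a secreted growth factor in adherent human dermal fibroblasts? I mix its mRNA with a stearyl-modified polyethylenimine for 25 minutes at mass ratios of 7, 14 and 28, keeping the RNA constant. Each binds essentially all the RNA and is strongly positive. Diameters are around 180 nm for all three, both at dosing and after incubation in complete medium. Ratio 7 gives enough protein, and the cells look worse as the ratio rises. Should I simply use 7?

The telling detail is that your lowest ratio is as small as the others, including in medium. Carriers with fatty chains sometimes bind all the RNA while there is still too little polymer to keep the complexes dispersed. The resulting micron-sized clumps can be harsher than preparations with far more polymer, probably because they sediment onto the cells. Your diameters exclude that situation, and worsening health at higher ratios fits ordinary toxicity from excess polymer.

So yes, use ratio 7. Keep the present buffer and 25-minute incubation, since you have no reason to try acidic mixing or add polymer for stability. Confirm the choice with independently prepared batches, measuring viability and active growth factor at your intended harvest time. Include untreated cells as the baseline and polymer-only wells to see how well the fibroblasts tolerate the carrier.

If survival is still lower than you need, reduce the total amount of complex per well while holding the ratio at 7, and check that the protein yield remains sufficient. Otherwise, write this condition into your protocol.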